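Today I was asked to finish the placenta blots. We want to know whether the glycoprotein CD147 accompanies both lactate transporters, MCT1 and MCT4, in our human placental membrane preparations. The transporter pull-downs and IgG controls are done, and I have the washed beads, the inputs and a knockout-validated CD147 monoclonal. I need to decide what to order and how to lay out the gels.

My first purchase should be a second CD147 antibody. CD147 is heavily glycosylated, and the transporters could hold differently modified pools. Knockout validation tells me the monoclonal recognizes the right protein, but leaves open whether it recognizes every form.

I am thinking of α2δ1, where an internal antibody can work on input yet make shared NMDA receptor binding look NR2A-specific. There, the remedy is to score with α2 N-terminal and δ1 antibodies. Termini are not automatically best for CD147, so I will map the monoclonal's epitope and make sure I have two well-separated ones away from likely glycosylation sites.

Each reduced eluate gets divided between replicate blots, one per antibody, with input and IgG on each. I will call association when both chosen probes repeatedly beat IgG, and call it undetectable only when everything is blank and the transporter came down well.

The evidence behind this worry is thin, and it may not extend to CD147. I will compare the probes' unsaturated signal ratio between transporters, reloading to equalize the more consistent probe. If disagreement remains, I will try PNGase F beside a mock digest, blaming sugars only if the missing band returns.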